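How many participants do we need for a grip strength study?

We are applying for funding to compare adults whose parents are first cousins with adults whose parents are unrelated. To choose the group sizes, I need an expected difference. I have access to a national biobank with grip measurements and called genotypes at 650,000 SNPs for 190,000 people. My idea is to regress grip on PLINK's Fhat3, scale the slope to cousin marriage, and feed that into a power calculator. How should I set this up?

Base the expected difference on F_ROH, the portion of each genome covered by runs of homozygosity longer than 1.5 Mb. The recessive variants behind inbreeding depression seem mostly to be rare, and long runs reveal where they are homozygous. Fhat3 (F_UNI) adds noise from common alleles that match by chance, leaving only about var(F_ROH)/var(F_UNI) of the slope. The loss is greatest in outbred samples such as most national biobanks. If it halved your expected difference, you would budget for four times as many recruits as necessary.

1. Separate the data by ancestry and array. Work from autosomal calls without imputation or linkage pruning.
2. Discard SNPs with minor allele frequency under 5%, and SNPs or people missing more than 3% of calls.
3. Run PLINK with `--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`.
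4. Compute F_ROH as each person's total kilobases in runs divided by 3,000,000.
5. Regress grip on F_ROH, age, sex and ten or more principal components to obtain the slope β.
6. Calculate the expected difference for children of first cousins as d = 0.0625 × β. Inspect grip across F_ROH bins, since this scaling assumes linearity.
7. For 80% power at a two-sided 5% level, recruit about 16 × (s/d)² people per group, where s is the residual standard deviation of grip.
8. Repeat the calculation across the confidence interval for β. Its standard error is roughly s/(√N × SD(F_ROH)), where N is the number analysed, and it can be substantial even in a biobank.

Social confounding may modestly inflate β, so allow a margin and try adjusting for education and religiosity, bearing in mind that education may itself respond to inbreeding.

Labs do not all agree about the best estimator. Before fixing the budget, get Fhat3 from `--ibc` and enter it alongside F_ROH. Most of the effect should stay with F_ROH if rare variants are responsible for it.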